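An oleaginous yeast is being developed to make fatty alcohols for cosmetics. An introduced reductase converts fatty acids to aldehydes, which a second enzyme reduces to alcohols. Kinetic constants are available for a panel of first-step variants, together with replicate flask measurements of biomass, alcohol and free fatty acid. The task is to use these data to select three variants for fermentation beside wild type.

At acid concentration S, aldehyde forms at E × v, where E is enzyme concentration and v = kcat × S/(Km + S). Let D be the downstream reduction capacity.

In flasks, slow acid supply can limit flux. A weaker enzyme then lets S rise until its rate nearly matches supply, giving ordinary titer with extra acid.

In a fermenter, supply increases, and E × v may exceed D. Surplus aldehyde then damages cells or returns to acid, wasting ATP and NADPH. Acid again remains, now through excess activity. A much slower variant may stay below D and produce more.

Since D is unknown, neither speed nor residual acid identifies the winner, and the runs must span v. Keep normally growing variants with roughly wild-type titers. Compare their v over plausible S, and their kcat/Km. Choose the slowest, the best flask producer, and one in the largest remaining activity gap.

This mechanism has limited experimental support. Check it with replicated time courses of growth, acid, alcohol and aldehyde, and by lowering E.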